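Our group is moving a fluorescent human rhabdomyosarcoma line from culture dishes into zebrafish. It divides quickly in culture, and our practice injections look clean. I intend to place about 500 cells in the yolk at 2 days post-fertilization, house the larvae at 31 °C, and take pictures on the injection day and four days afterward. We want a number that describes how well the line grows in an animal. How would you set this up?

Add a second injection site and photograph the fish every day. Cells that flourish elsewhere may grow, idle, or disappear in yolk, and a day 4 picture can miss earlier growth entirely. With B16 mouse melanoma, for instance, expect a gain of about 70% over three days, followed by an abrupt loss at 5 to 6 days post-fertilization. That is one model, and findings are mixed across labs, so establish your own curve as follows.

1. Inject the same suspension into the yolk in one group and the perivitelline space in another, keeping both at 31 °C. Standardize culture conditions, since they affect growth. Aim for more than ten larvae per group in each of three experiments.
2. Image from injection through your last day with fixed settings. Record both larval age and time since injection.
3. Calculate burden as B = projected tumor area × mean fluorescence intensity, summed over the graft and secondary deposits. Verify that B is proportional to known injected cell numbers, then plot 100 × B(t)/B(0).
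4. If the pilot shows a peak, fix that day for the main analysis. Report B(peak)/B(0) as net growth and B(final)/B(peak) as persistence, because one fitted rate would blend division with loss. Without a peak, report B(final)/B(0).
5. If burden falls, compare a tolerated dexamethasone dose with vehicle. This drug prevents the B16 loss, suggesting host rejection, but it acts too broadly to identify the cells responsible. Should your drop persist, check drug effectiveness, larval health, and reporter loss.
6. Count distant foci separately, since spread can continue as burden shrinks. If vessel exit matters, inject into the pericardial cavity and measure extravasated area divided by total tumor area in the tail at 12 hours.

Choose your site from these curves, and name it alongside any growth figure you report.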